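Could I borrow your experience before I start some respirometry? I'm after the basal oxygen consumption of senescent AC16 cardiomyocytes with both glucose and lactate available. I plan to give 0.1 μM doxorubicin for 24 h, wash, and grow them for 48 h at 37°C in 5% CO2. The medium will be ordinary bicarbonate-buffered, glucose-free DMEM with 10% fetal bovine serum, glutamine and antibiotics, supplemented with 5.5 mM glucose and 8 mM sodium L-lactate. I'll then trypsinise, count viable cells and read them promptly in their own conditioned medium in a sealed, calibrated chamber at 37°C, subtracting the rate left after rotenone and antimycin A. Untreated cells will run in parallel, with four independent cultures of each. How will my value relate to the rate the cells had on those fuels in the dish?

The main difference between your chamber and your dish is that the cells will be detached. Losing adhesion and cytoskeletal tension can alter ATP demand, and large senescent cells may be more fragile. However, AC16 cells don't beat, so there is no contractile workload to lose. With gentle harvesting and a prompt reading, I'd roughly expect a shift of tens of percent at most, rather than severalfold.

I also considered pH. Sodium lactate is the salt of an acid with a pKa near 3.9, so 8 mM barely affects bicarbonate-buffered medium, and any brief intracellular acidification on uptake will have passed long before 48 hours. CO2 loss during handling could make the medium alkaline, but keeping it capped or gassed and sealing the chamber promptly limits that. Glucose will have fallen during culture, but using conditioned medium preserves the fuel mixture the cells had at harvest.

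Your value should therefore be a reasonable estimate of basal mitochondrial respiration in the dish at 48 hours, a little below total oxygen consumption because you subtract the non-mitochondrial part. It includes oxidation of glutamine and serum fuels as well as glucose and lactate. Report it per viable cell, adding protein or cell volume because senescent cells are larger than the controls.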